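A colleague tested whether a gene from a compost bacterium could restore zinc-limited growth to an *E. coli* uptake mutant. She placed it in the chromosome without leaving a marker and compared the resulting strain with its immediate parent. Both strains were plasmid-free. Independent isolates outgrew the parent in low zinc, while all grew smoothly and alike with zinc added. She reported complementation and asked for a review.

Her conclusion stands. False rescue is a concern when an empty vector injures the comparison culture and cloning relieves the injury, as happens when pBAD30 promotes prophage lysis in GR536. Here neither strain contains a plasmid, so there is no vector to depress the baseline, and extra vector controls or phage assays are unnecessary.

The parent is the right comparator, and the benefit appears only under zinc restriction. She should summarise the growth difference and its variation across isolates as usual. Calling the protein a transporter would additionally take uptake measurements.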